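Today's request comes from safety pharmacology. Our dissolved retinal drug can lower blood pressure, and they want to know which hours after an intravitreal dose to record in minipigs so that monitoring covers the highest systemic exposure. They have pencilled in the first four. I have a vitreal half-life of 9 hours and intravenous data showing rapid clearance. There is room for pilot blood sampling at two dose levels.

Their window depends on when drug reaches blood, and neither dataset measures that. Four hours would be reasonable if drug entered plasma the moment it left the vitreous. With a slow stage in between, the peak could come at 10–24 hours, and we might declare blood pressure unaffected after recording only the rise.

I should simulate both cases before answering. I will track vitreal (A), transit (B), central (C) and peripheral (P) amounts, using primes for rates of change:

A′ = −k1·A

B′ = k1·A − k2·B

C′ = k2·B − (k3 + k5)·C + k4·P

P′ = k3·C − k4·P

Everything injected, summed over eyes, begins in A. The vitreal half-life sets k1 at 0.077 per hour. A proportionally weighted intravenous fit supplies k3, k4, k5 and the volume V that converts C to concentration. I can drop P if that decline is a single exponential.

For the early case, I bypass B. For the late case, I set k2 equal to k1, then move it threefold each way. The late peak falls near ln(k2/k1)/(k2 − k1) + 1/k5, or 1/k1 + 1/k5 for matching rates. That means roughly 7–21 hours, plus a short systemic term.

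Simply moving the recording later would also be a gamble. The delay has support from few compounds, findings vary between laboratories, and some drugs peak early. The pilot has to settle it. I want samples at 30 minutes and at 1, 2 and 4 hours, then every four hours through 28, with a tail to 54. A highest first sample could mean that we missed an earlier peak.

If exposure is proportional to dose, I will estimate a common k2 with all other rates locked. I will free V only if it was poorly determined, checking it against its intravenous confidence interval. I will judge the models on their rise, peak and tail, because their total areas are identical. A k2 far above k1 would support the simpler one.

For now, my advice is to record from dosing through at least 27 hours, and to narrow that only after the pilot.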